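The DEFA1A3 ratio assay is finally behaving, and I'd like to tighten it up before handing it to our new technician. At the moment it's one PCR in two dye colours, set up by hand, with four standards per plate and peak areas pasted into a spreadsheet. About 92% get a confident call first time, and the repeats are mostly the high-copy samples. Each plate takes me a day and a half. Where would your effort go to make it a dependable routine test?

I'd put most of the effort into automated calling and a second, independent measurement. A 92% first-pass rate is respectable, and high-copy repeats are expected, since nine versus ten copies differ by only 11%, against 25% for four versus five.

In order, I would do the following:

- Replace the pasting with a script that reads exported peak tables, calibrates each dye separately and reports the unrounded estimate, integer call and confidence. Have it flag weak or saturated peaks and dyes disagreeing by more than about 10 to 15%, tuning that limit on your old plates.
- Add a second paralogue ratio test with non-overlapping primer sites and a different reference locus, and run it on confident calls too. Your two dyes share primer sites, so a variant there can hide one copy from both, giving a clean, repeatable call that is one too low. How often depends on your primers and population, so tabulate the signed differences between tests. If some samples consistently read one lower in one test, check them by digital PCR with different primers before averaging. An internal ratio such as DEFA1 to DEFA3 or the 5 bp indel also helps choose between integers, as a 2:7 split supports nine rather than ten.
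- Expand to six or seven standards spanning roughly four to twelve copies, in duplicate and confirmed by digital PCR. Include a blank and two known samples kept out of the calibration, and chart those across runs.
- Normalise DNA to about 10 ng per reaction, freeze single-plate aliquots of primer mix and standards, and use a multichannel pipette. Fix the cycle number at the lowest that gives solid peaks. A robot is only worthwhile at several plates a week.
- Write down a repeat rule: one repeat in duplicate, combining all valid measurements, then digital PCR on digested DNA or a reported range. If the analysis allows it, "ten or more" saves a lot of chasing. Report calls from one primer pair as "copies detected, not independently confirmed", noting that they could be one low.

Before changing the chemistry, look at the large peaks in your failed high-copy samples. If they're off scale, a shorter injection may rescue them without another PCR.

For the handover, have the technician run a previously typed plate blind, twice, using only the written protocol. I'd want at least 95% agreement on confident calls, with discrepancies limited to one copy at the high end.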